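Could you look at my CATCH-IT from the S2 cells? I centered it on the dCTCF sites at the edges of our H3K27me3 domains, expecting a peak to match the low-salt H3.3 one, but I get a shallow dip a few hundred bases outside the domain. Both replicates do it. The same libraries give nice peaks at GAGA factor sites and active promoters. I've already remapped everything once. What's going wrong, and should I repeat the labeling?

Probably nothing is wrong, and I wouldn't repeat the labeling. At dCTCF-bound H3K27me3 edges in fly cells, low-salt H3.3 tends to peak a few hundred bases outside the domain, just where CATCH-IT falls below neighboring chromatin. At GAGA factor sites the two rise together. Your peaks there and at promoters show that the chemistry worked, and agreement between replicates argues against a bad preparation. CATCH-IT reports new H3/H4 deposited during the pulse, whereas low-salt H3.3 reflects both accumulated variant and how easily that chromatin is extracted, so take the direction of turnover from CATCH-IT.

I can't confirm the cause without the tracks, but would consider these explanations:

- Turnover really is lower there. Slowly replaced nucleosomes that favor H3.3 could give both signals, although that mechanism is untested. Compare with dCTCF sites away from domain edges, where I wouldn't expect the mismatch.
- The dip is a nucleosome-depleted region. Insulators and the promoters often found just outside Polycomb domains have few nucleosomes to label. Plot the MNase input alone, then CATCH-IT over that input, using 120 to 180 bp fragments if you have paired reads. A dip that appears in the input and vanishes in the ratio reflects occupancy.
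- The average is misleading. Imprecise centers or a few neighboring promoters can create an offset feature. Recenter on the dCTCF motif within each summit, orient all domains the same way, and split sites by whether a transcription start site lies within 1 kb.

The quickest test is a set of heatmaps showing input, CATCH-IT, their ratio and low-salt H3.3, with identical rows sorted by distance to the nearest promoter. If the dip tracks the promoter, you have explained the offset. Check too that both assays use comparable denominators, since dividing by a depleted input can turn a modest H3.3 signal into a peak.

If you have no matched input, sequence any saved material, or use published S2 MNase data as a rough guide. If the dip survives all this, report H3.3 enrichment with locally lower turnover, averaged over these sites. Only if your conclusions need actual rates would I label again, using a short and a long pulse.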